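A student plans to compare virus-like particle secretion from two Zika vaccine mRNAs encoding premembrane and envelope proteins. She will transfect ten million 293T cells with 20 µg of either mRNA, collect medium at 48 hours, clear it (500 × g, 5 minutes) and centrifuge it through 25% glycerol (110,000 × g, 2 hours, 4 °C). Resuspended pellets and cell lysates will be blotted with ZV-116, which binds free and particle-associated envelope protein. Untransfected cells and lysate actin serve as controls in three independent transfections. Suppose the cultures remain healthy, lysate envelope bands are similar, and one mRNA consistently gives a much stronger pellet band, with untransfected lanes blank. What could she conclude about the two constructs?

Pelleting through a cushion was developed for virions and relies on particles being denser than the cushion and sedimenting much faster than soluble protein. Zika subviral particles have both properties, comfortably exceeding the glycerol's density of roughly 1.06 g/mL. They are often smaller than virions, so recovery in two hours may be incomplete, but the constructs would need to make markedly different particles for that to explain a large gap.

The antibody would detect free envelope protein, but monomers and dimers sediment at only a few Svedbergs, over ten times more slowly than particles. Very little should cross the cushion, and trace carryover is unlikely to give a strong, consistent difference. Envelope-bearing debris could survive the gentle clearing spin, but healthy cultures with similar lysate bands give little reason to expect much more from one construct.

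She can reasonably conclude that one mRNA yields more secreted, particle-associated envelope protein, consistent with better virus-like particle production in 293T cells. Similar lysate levels favour more efficient assembly or release over a simple expression difference, although they do not establish equal translation rates. Particle structure and immunogenicity would need their own measurements.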